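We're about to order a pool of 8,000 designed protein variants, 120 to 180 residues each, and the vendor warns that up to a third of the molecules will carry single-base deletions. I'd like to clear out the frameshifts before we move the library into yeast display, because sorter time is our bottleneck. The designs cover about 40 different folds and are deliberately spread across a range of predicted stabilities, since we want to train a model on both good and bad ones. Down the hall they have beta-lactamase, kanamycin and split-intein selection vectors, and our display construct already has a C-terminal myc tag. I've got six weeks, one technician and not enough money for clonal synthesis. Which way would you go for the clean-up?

I'd go straight into yeast and clean up with anti-myc magnetic beads, since frameshifts lose the tag. Beta-lactamase and kanamycin fusions select for folding, which would remove the unstable designs your model needs.

1. Aim for at least a million transformants, and save an unselected sample.
2. Induce at 20 °C and enrich about 100 million cells once, washing gently to retain weak displayers.
3. Sequence before and after, checking losses against predicted stability, because display has some folding bias too.
4. Gate on myc during your real sorts.

Even without clean-up, one-third frameshifts means only 50% more sorting, so skip the beads if you can afford that. If you must clean up before yeast, use the split-intein vector, which depends least on folding, and pilot it with known stable, unstable and frameshifted controls.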